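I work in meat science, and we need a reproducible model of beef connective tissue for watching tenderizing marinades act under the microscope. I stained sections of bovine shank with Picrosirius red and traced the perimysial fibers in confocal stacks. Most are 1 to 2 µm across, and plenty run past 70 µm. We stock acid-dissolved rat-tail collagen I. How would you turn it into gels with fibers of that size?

I would assemble it in a concentrated solution of 8 kDa polyethylene glycol (PEG), which crowds collagen into bundles on the scale of perimysium. Plain gels have much finer fibers, and you should expect even cold-room gelation at 4 °C to undershoot.

1. Aim for 100% fractional volume occupancy. The final concentration in mg/mL is occupancy × M / (2.52 × R³). With occupancy 1, molar mass 8000 g/mol and hydrodynamic radius 2.5 nm, you need about 200 mg/mL.
2. Make the PEG up at double strength in PBS.
3. Blend it 1:1 with 2.25 mg/mL collagen neutralized to pH 7.5.
4. Hold it at 37 °C for an hour, then wash twice in PBS.
5. Trace reflectance images exactly as you traced the shank, using equal field sizes because image edges cut off long fibers.

Move to larger PEG only if the bundles come out too big, since it shrinks them at the same occupancy. Support for the recipe is limited and the radius is assumed, so try neighboring concentrations too. Matching dimensions will not by itself reproduce beef's toughness.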